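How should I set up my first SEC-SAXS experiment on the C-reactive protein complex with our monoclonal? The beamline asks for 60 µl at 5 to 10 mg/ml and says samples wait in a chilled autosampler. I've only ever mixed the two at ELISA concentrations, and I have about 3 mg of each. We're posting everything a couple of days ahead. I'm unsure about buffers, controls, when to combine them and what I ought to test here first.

I'd use Fab fragments. Pentameric CRP and bivalent IgG are likely to crosslink and precipitate at these concentrations, and even soluble complexes would be too mixed to model easily.

- Digest about 2 mg of antibody with immobilised papain (ficin for mouse IgG1), remove Fc and undigested IgG, and gel filter. Expect roughly 1 mg.
- Use 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM calcium chloride and 2 percent glycerol. Avoid phosphate, which precipitates calcium.
- Pilot 10 µl at the final concentration with six or seven Fabs per pentamer, about 2.7 mg per mg of CRP. Refrigerate for three days, spin, and check recovery and SEC. This also confirms binding to native CRP, since ELISA coating can expose hidden epitopes.
- Test CRP alone on the beamline's column type, such as Superose 6 Increase, because it can stick to agarose in calcium.
- For the real sample, 0.13 mg CRP plus 0.35 mg Fab gives 60 µl at 8 mg/ml.

If the pilot stays clean, post it premixed and chilled, never frozen. Otherwise, ask staff to mix and spin it shortly before injection. Include CRP and Fab alone as controls, plus plenty of identical running buffer.

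If intact IgG is essential, first titrate small volumes, and pursue only a ratio giving a stable, resolved SEC peak. Some multivalent complexes precipitate only in the cold, so chill and rewarm an aliquot before spinning. If yours clouds and then clears, ask for the sample and column to be kept at room temperature.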